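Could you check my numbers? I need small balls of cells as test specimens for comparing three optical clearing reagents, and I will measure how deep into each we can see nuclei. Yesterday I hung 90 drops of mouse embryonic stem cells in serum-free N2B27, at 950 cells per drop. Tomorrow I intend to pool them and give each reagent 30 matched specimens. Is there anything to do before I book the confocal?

Expect more than 90 specimens, smaller than planned and unequal, which could confound your depth comparison. N2B27 drops typically form several aggregates each. Single aggregates are the rule in drops with serum and LIF, or in round-bottomed wells.

For matched specimens, reseed in non-adherent, round-bottomed 96-well plates and confirm one per well at 48 hours. To use your current batch, photograph about ten intact drops before pooling, since the evidence is thin and qualitative. Estimate yield as 90 × mean aggregates per drop × fraction recovered, then measure diameters and balance sizes across reagents.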